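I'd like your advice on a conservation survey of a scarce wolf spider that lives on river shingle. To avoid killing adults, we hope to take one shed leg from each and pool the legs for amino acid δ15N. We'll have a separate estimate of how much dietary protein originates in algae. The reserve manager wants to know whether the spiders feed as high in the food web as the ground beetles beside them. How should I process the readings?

The nitrogen in leg protein records a series of meals. Producers set an initial δ15N offset between glutamic acid and phenylalanine, and each consumer enlarges it, typically by about 7.6‰, because glutamic acid exchanges nitrogen readily while phenylalanine changes little. Wolf spiders on stream banks appear to enlarge it much less. Dividing the whole increase by the typical step would therefore probably understate their position.

Here is what I would do.

1. Find the producer offset for each predator as β = 3.4f − 8.4(1 − f), with f its algal protein fraction.
2. As yours are streamside wolf spiders, default to TP = 2 + (offset − β − 1.89) / 7.64. This allows for one spider step and adds about 0.75 of a level. The 1.89‰ is a working figure, so include its 1.39‰ standard deviation with your other errors.
3. Calculate the beetles as TP = 1 + (offset − β) / 7.64. Protein-rich food is one possible cause of the small step and would affect them too, so note whether a similar rise would alter the ranking.
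4. Give the manager the comparison with intervals, using the adjusted spider values.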